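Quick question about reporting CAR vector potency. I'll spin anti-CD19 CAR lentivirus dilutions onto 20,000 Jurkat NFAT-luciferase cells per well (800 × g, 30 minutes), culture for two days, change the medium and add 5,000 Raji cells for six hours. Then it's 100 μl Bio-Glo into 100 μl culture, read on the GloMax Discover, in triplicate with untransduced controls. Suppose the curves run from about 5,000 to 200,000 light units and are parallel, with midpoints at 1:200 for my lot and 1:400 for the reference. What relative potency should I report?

Report a relative potency of 0.5, or 50% of the reference.

The direction is the easy thing to get backwards. Your lot reaches half-maximal signal at 1:200, whereas the reference can be diluted twice as far and still get there. You therefore need twice the volume for the same response, and the ratio is 200/400.

Could having only 5,000 Raji cells cap the signal and distort that ratio? They may help set the plateau, but both lots face the same target number, so the cap is shared. Your curves are parallel and span the same roughly fortyfold range, which is what you need for a single horizontal shift to describe the difference.

Fit the triplicates to four-parameter logistic curves with a shared slope and asymptotes, and take the confidence interval for the midpoint ratio from that fit. I would write, "Relative potency was 50% of the reference by volume in the Jurkat NFAT-luciferase assay," followed by that interval.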